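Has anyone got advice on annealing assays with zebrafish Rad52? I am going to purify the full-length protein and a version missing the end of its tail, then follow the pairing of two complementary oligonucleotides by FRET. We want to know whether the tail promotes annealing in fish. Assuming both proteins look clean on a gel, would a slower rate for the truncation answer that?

Find out which ring forms each preparation contains, and compare rates between like forms. Human RAD52 can occur as open and closed rings that a denaturing gel cannot tell apart. With one lab's untagged bacterial protein, the closed ones bind single-stranded DNA roughly ten times less tightly, anneal it less well and become more common after tail deletions. Findings differ from lab to lab, and some preparations appear entirely closed. None of this establishes what fish protein does, but it gives you good reason to check.

Put both proteins through high-resolution cation exchange. The human conditions are a sensible starting point: 25 mM HEPES pH 7.0, reductant and 0.2–0.6 M NaCl. Identify each peak by electron microscopy class averages, even if there is only one, and do not assume the human elution order. Where two forms appear, collect and gel-filter them separately, then test whether their rates differ.

Titrate from below one ring per strand, since an excess of the human protein inhibits annealing. Credit the tail with promoting annealing only when the truncation is slower than full-length protein of the same form.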